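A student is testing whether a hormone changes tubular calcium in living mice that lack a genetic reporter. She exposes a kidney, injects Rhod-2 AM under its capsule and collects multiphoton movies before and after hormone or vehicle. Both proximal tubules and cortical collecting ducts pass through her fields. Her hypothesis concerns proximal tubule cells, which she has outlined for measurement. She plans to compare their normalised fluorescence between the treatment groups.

Keep the subcapsular injection and analyse the outlined cells as planned.

**1. Why is her loading route suitable?** She is measuring proximal tubules, which take up Rhod-2 AM delivered beneath the capsule.

**2. When would she need another route?** Collecting ducts would require tubular or interstitial micropuncture, because subcapsular dye hardly labels them, even with an anion transport inhibitor. They play no part in her hypothesis.

**3. How should she finish?** She should confirm cytoplasmic staining, calculate background-subtracted F/F₀, and compare hormone with vehicle using mice as replicates.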